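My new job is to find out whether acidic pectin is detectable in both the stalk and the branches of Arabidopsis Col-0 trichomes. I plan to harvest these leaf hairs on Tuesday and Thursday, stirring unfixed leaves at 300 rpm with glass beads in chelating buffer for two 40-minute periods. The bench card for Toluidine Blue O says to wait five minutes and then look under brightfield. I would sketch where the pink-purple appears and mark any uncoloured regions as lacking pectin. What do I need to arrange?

The waiting time matters most. Eighty minutes of stirring gives me the kind of Col-0 preparation in which most trichomes are still faint or clear after five minutes. The same kind of preparation is pink-purple after an hour, so the pectin is there. Following the card would fill my sketches with false blanks. Its five minutes would be adequate for most vortexed Col-0 hairs.

I will pipette 20 µL of suspension into 20 µL of dye and put the tube in a dark drawer for at least 60 minutes. For concentration and temperature, I'll begin with the conventional 0.02% (w/v) in water before mixing, at room temperature. Tuesday's and Thursday's harvests must have matching stirring and staining times, or I can't compare them.

I can't assume that an hour reaches every last hair, so I will draw an occasional pale one as unstained without calling it pectin-free. I am booking the microscope for an hour after the dye goes in on both days, and I will map the colour then.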